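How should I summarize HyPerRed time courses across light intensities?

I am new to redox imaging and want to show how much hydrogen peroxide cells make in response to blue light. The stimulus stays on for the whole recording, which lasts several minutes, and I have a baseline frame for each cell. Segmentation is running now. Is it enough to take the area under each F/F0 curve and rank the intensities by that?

That ranking could come out backwards. Your stimulus also bleaches HyPerRed, and this cumulative loss can overwhelm the brightening from oxidation, which tops out near twofold. Under strong continuous light, expect F/F0 to look unchanged for a couple of minutes and then sink. The highest intensity sinks fastest, so it can have both the most peroxide and the smallest area.

You need one more set of recordings. Repeat every intensity, with the same settings and timing, using HyPerRed-C199S, which does not respond to peroxide. Compute F/F0 per cell for both probes. Then, for each frame and intensity, take:

R = (sensor cell's F/F0)/(mean C199S F/F0)

The signal is how much less the sensor declines, so rank intensities by how far R exceeds 1. This assumes equal bleaching of both probes, and it will not give you concentrations.

Also add peroxide under minimal light to confirm that only the active probe brightens. The early flat stretch is not well established across systems, so read its length from your own traces.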